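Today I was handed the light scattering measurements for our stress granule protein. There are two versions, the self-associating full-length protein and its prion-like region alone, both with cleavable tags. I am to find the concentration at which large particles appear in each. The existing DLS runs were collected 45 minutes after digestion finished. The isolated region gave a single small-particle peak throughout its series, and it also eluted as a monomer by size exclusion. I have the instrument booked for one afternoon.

An afternoon will not cover this. DLS tells me what is in the cuvette at that moment, and a weakly interacting prion-like region can remain monodisperse for around 10 hours after cleavage and still go on to separate. The column has the same blind spot, so its agreement is no comfort. I cannot use the highest concentration already tested as a lower limit.

I will move the booking and start the digests the evening before. I need one sealed cuvette per concentration, capped right after protease addition and kept at constant temperature, plus gel samples to verify cutting. I will try to reach 300 µM with the isolated region by concentrating it while tagged.

What matters most is reading both versions at the same age, no earlier than 12 hours. I will use 16 hours and repeat at 24, going longer if the onset keeps moving down, since I have no timing data for this protein. Aggregates scatter too, and droplets can settle, so I will check by microscopy before recording apparent threshold brackets with their time, temperature and buffer.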